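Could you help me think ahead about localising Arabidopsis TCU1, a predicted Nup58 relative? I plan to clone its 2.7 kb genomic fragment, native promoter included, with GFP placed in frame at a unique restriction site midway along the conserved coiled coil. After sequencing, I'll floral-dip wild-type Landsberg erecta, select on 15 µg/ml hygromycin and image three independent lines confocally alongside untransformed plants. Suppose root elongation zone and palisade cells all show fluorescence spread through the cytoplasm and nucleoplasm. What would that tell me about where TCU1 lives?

Suppose the conclusion that TCU1 is a soluble nuclear and cytoplasmic protein proved wrong, although the sequence was correct, three lines agreed and untransformed plants were dark. Those checks establish the reading frame, reproducibility and a signal above autofluorescence. None shows that the fusion can assemble as TCU1 does, and every line shares the same insertion site.

That site is the likely failure. Nup58 proteins are anchored in the nuclear pore through their coiled-coil region, which associates with Nup54 and Nup62. Inserting a 27 kDa GFP barrel midway interrupts the helices responsible for that anchoring. Some coiled coils tolerate insertions at natural breaks, but this position was chosen for its restriction site. Even a partial loss of affinity would matter, because intact TCU1 in the wild-type host competes for a limited number of pore positions.

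GFP could still fold and fluoresce. The unassembled fusion would remain in the cytoplasm and could enter the nucleus through its FG repeats and their interactions with transport receptors. Cleavage releasing GFP would give much the same picture.

The diffuse signal would therefore say little about where native TCU1 lives. It most likely represents a fusion that cannot dock, while the nuclear envelope remains the expected location. GFP should instead go at the N or C terminus through a flexible linker, retaining the native promoter. That construct should be tested for rescue of a tcu1 loss-of-function mutant and for full-length protein on an anti-GFP blot, then imaged for a nuclear rim signal.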